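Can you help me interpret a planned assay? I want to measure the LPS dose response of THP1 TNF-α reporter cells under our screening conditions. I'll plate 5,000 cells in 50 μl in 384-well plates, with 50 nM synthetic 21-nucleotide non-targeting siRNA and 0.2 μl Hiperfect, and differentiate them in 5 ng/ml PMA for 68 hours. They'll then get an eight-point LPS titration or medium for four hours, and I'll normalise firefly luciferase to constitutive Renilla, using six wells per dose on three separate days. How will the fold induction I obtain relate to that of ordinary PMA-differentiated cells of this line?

Your cells differ from ordinary PMA-differentiated ones in having received siRNA and lipid, so the question is whether either changes the LPS response. Both are also in your medium-only wells, but that cancels only effects that scale basal and stimulated signals equally. Priming or a raised baseline would survive the division.

The obvious candidate is sensing of the siRNA as foreign RNA, with interferon altering subsequent TLR4 signalling. However, a standard 21-nucleotide duplex is too short to activate PKR or MDA5 efficiently and lacks the 5′ triphosphate that RIG-I favours. Endosomal TLR7/8 recognition is possible, but it depends on sequence, and non-targeting controls are generally poor agonists. Halving your fold induction through the baseline would require reporter activity to remain doubled 68 hours after transfection. Luciferase turns over within hours, so that would take sustained stimulation, which is unlikely here.

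The lipid could also cost you some cells, but 0.2 μl in 50 μl is an ordinary dose, and Renilla corrects for modest differences in cell number. Any effect of four hours of LPS on Renilla itself should be small and shared by untransfected cells.

I would expect your fold induction to be close to that of ordinary cells given the same PMA treatment, density and LPS exposure, with a similar EC50 and plateau. Run it as planned, since it is also the right reference curve for your screen. An untransfected titration on one plate would document the agreement if you need to report it.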